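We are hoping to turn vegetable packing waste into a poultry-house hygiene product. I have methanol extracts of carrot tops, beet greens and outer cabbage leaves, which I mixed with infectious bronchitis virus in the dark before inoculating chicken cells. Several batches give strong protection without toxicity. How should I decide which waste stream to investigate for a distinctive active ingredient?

Your virus is enveloped, so traces of pheophorbide A, a common chlorophyll product, could explain your best batches despite the darkness. Measure it in each by HPLC at 650 nm against a standard. Its reported effects are inconsistent across labs, so run a pure-pigment curve under your exact assay conditions. Multiply extract dose by pigment mass fraction, read the expected protection from that curve, and subtract it from what you observed. Dilute if predictions approach 100%. Pursue strongly protective batches whose surplus exceeds the combined uncertainty, even if they contain pigment.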